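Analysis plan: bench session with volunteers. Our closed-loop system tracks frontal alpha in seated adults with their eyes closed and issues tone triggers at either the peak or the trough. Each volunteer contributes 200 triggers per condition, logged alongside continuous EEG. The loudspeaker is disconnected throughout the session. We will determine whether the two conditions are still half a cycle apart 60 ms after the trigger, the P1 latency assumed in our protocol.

We will band-pass the continuous EEG forward and backward around each volunteer's alpha frequency, apply the Hilbert transform, and read the angle at 0 and 60 ms. For each condition, we will average exp(i × phase) across trials, then report the angle between the two means.

When sounds are played, this filtering can spread later evoked activity backward, making opposite conditions appear nearly aligned at P1 despite correct onset phases. With the loudspeaker disconnected, however, our triggers evoke nothing. The standard zero-phase estimate is therefore appropriate at both times.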